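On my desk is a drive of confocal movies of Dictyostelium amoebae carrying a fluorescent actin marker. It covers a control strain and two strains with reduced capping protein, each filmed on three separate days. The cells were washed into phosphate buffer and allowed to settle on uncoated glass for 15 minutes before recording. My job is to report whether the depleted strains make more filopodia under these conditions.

A rushed count would include the strands a crawling amoeba leaves behind as its edge withdraws. Those are retraction fibers, and since I have movies, I can score only projections that grow outward.

Could the surface also be concealing an increase? That worry belongs to strongly adherent cells, such as fibroblasts on fibronectin, where losing capping protein can yield heavy stress fibers and enlarged focal adhesions with no extra filopodia. My cells are amoebae that sat briefly on bare glass in buffer. They had no matrix coating or serum to grip, and they do not anchor themselves as fibroblasts do. I have no reason to request more surfaces.

I will do the ordinary analysis. After hiding the strain names, I will count filopodia per cell over equal time windows and measure each from edge to tip. Then I will subtract the control mean from each depleted strain's mean, treating days as replicates. Whichever way it comes out, I will report the difference and its uncertainty as the result on glass.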